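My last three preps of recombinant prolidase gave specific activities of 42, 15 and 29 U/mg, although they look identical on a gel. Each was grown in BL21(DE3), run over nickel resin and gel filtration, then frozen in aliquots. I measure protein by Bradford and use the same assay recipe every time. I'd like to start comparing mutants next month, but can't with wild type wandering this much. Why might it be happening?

My best bet is variable metal loading. Prolidase needs two divalent ions per active site, usually manganese (cobalt for some archaeal enzymes), and overexpression in E. coli often leaves the sites partly empty or filled with zinc or iron. The nickel column adds another competitor, and none of this shows on a gel. Metal in the assay mix may not rescue it, because activation is slow.

To test this, thaw an aliquot of each prep and incubate with and without 1 mM fresh MnCl2 for 30 to 60 minutes at 37 °C, then assay them side by side. Use Tris or HEPES at pH 7.5 to 7.8, since manganese precipitates with phosphate and oxidizes at higher pH. If the activities rise and converge, make that preincubation standard. If a gap remains, dialyse against 5 mM EDTA, desalt thoroughly and reload with manganese to replace any wrong metal. ICP-MS on desalted samples will show what each prep carries.

The next candidate is damage during storage, through aggregation or cysteine oxidation. Spin the thawed samples, check them by analytical gel filtration, and see whether 0.5 mM TCEP helps. For future preps, pool only the dimer peak and flash freeze single-use aliquots in 10% glycerol.

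Measurement drift is the other possibility, and it is the answer if the untreated preps agree when measured on the same day. Check Bradford against A280, make fresh substrate, and confirm that initial rates scale with the amount of enzyme.

For the mutants, add 0.2 to 0.5 mM MnCl2 to the culture at induction, activate every prep identically, and run an aliquot of one reference wild type batch in every assay. I would start once three independent wild type preps agree within about 15%. Test each mutant at two or three manganese concentrations as well, because weaker metal binding can easily be mistaken for a catalytic defect.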